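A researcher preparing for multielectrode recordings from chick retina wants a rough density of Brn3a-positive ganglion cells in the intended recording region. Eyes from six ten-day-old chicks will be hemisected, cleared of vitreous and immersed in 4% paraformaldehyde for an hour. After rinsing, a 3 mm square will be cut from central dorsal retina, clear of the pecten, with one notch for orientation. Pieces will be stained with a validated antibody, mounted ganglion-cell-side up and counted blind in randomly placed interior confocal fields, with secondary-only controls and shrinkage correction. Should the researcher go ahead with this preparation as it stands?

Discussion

Wholemount Brn3a counting is most familiar from rodents, so the first step is to check what the marker means in a bird. It labels a subset of chick ganglion cells, and some ganglion cells lie displaced in the inner nuclear layer. That would matter for a total census, but the stated target is a rough density of Brn3a-positive cells, with those nearest the electrodes being of most interest. Displaced amacrine cells will not inflate the count, as they lack the marker.

Access for reagents comes next, since chick retina is thick and has a substantial nerve fibre layer. The nuclei of interest nevertheless lie near the vitreal surface, the vitreous is removed, and an hour in paraformaldehyde should fix an open eyecup without excessive masking. Ordinary wholemount permeabilization should reach them, and confocal sectioning can separate closely packed nuclei. Interior fields also avoid the damaged, often brighter, cut margins.

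Orientation deserves a moment because a square with one notch can be ambiguous when flipped, and it lacks the obvious cup shape of a whole retina. Chick retina also has no surface vessels to mark its inner face. Even so, the tissue tends to curl towards the vitreal side, adhering pigment marks the outer side, and axon bundles and photoreceptors are easily distinguished under the microscope. An inverted piece would be recognized on focusing, and a mean from random fields does not depend on knowing nasal from temporal.

Finally, density varies with distance from the area centralis, so a 3 mm square will span a gradient. Random sampling averages over that gradient in the very region intended for recording, six birds will show the variation between animals, and the shrinkage correction relates the result to living tissue. Any remaining placement error is small against the precision required.

Yes, the researcher should go ahead with the preparation as it stands. It is very likely to give an estimate good enough for planning the recordings.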